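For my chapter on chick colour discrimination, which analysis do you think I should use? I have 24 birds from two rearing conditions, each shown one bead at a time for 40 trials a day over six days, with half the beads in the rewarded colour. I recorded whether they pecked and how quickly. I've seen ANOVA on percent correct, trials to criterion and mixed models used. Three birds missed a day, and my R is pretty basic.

I'd use a logistic mixed model on whether the chick pecked on each trial. It keeps the three birds that missed a day and separates discrimination from general eagerness to peck, which rearing could also affect.

With one row per trial and day centred (day minus 3.5), load lme4 and run:

`glmer(peck ~ colour * rearing * day + (colour + day | bird), family = binomial, data = d)`

Code colour as 0.5 for rewarded and -0.5 for unrewarded. The colour by rearing term tests whether the groups discriminate differently midway through training, and the three-way interaction tests learning rate. Try `(colour * day | bird)` too and keep it if it fits, since ignoring individual learning rates overstates that test. For convergence warnings, try the bobyqa optimiser before simplifying.

Plot each bird's peck rates by colour and day first, and treat day as a factor if learning jumps and then plateaus. Analyse log latency as a secondary measure with lmer, using pecked trials only.

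ANOVA on percent correct is a reasonable cross-check, but drops your incomplete birds. Trials to criterion is mainly useful for comparison with older papers.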